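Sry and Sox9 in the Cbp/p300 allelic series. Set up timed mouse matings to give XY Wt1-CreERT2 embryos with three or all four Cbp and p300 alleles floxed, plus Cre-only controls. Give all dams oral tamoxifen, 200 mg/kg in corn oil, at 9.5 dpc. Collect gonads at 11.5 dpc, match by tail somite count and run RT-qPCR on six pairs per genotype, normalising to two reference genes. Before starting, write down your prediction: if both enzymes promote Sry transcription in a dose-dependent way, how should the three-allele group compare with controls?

Tamoxifen metabolites let CreERT2 enter the nucleus in Wt1-expressing cells, which include the somatic precursors of the gonad. Recombination begins within hours and largely occurs over the first day. Sry switches on at about 10.5 dpc, peaks near 11.5 dpc and activates Sox9. Recombined cells in the three-allele group keep one working allele out of four.

Could incomplete deletion or leftover protein hide the effect? Most supporting cell precursors would have to escape recombination, or retain most of their protein until collection. However, 200 mg/kg is a high dose that remains active for a day or more, and these precursors divide rapidly, so dilution adds to normal protein turnover. Even two divisions after the transcript is lost would leave only roughly a quarter of the protein made from the deleted alleles. Some cells will escape and soften the difference, but that is unlikely to erase it at 48 hours.

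The prediction is that three-allele gonads will have less Sry mRNA than Cre-only controls at the same tail somite count, with four-allele gonads lower still. Sox9 should follow the same order, although not necessarily in proportion, because its activation involves a threshold and positive feedback. The controls share both tamoxifen exposure and the Wt1 driver allele, so the difference can be assigned to Cbp/p300 dosage. Record the expected order as control highest, three-allele intermediate and four-allele lowest, without assuming that one remaining allele means one quarter of normal Sry.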